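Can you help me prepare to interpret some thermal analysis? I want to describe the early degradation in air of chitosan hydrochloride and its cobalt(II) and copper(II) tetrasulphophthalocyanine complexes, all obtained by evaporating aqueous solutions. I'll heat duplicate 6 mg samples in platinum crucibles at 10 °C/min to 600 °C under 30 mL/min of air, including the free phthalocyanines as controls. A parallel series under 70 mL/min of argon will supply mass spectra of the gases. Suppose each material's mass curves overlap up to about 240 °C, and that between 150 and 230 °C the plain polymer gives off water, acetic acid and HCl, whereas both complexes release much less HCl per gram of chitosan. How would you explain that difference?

The gases are measured under argon, so first consider whether they represent what happens in air. Substantial oxidation would normally separate the mass curves, yet yours overlap through 240 °C. Loss of water, residual acetic acid or acetyl groups, and HCl also needs no oxygen. The argon spectra are therefore a sound guide between 150 and 230 °C.

In the plain polymer, chloride balances the protonated amino groups, and heating transfers a proton back to it, releasing HCl. Each phthalocyanine brings four sulphonate groups that can replace chloride at those sites, and the resulting ammonium sulphonates have no comparably volatile acid to lose. The displaced chloride leaves as HCl during evaporation if you used the acid form of the dye, or remains as nonvolatile NaCl if you used the sodium salt. Similar behaviour with cobalt and copper fits a role for their shared sulphonates.

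The complexes most likely release less HCl because ionic bonding between chitosan and the sulphonate groups has replaced much of the hydrochloride.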